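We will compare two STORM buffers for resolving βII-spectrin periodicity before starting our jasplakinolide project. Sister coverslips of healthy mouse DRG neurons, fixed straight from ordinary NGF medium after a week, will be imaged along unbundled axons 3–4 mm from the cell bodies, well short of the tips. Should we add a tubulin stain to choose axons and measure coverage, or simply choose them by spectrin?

Reviewers often worry about weak periodicity near cell bodies, but your distal sampling takes care of that.

Choosing axons by the protein being scored can also mislead, because injured regions may lose the label and never be sampled. At 10 µM, jasplakinolide leaves some stretches without spectrin while most stay periodic, so the visible lattice exaggerates its protection.

That bias requires a treatment that removes the marker. Your neurons receive none, and they meet the buffers only after fixation.

Take the second option. Choose distal axons by spectrin, bin localizations at 10 nm, and autocorrelate 1,900 nm segments. Average per axon, and compare buffers by the peak near 190 nm minus the trough near 95 nm.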